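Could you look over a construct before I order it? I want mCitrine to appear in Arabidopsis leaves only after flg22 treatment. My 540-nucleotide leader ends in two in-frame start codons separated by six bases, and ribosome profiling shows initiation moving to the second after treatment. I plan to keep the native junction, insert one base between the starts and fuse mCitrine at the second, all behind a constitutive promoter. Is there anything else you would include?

I would make two more changes together. Your extra base sends ribosomes that use the first start into another frame, but any that scan past it at rest will still make mCitrine.

Keep all 540 nucleotides, and change the bases immediately before the first start to a strong plant Kozak context, adenine-rich with a purine at −3. Then add 15 nucleotides between the starts. Your six native bases, the spacer and the extra base give 22, which keeps the first start out of frame. Check that you have created no new start and that the first frame has no stop before mCitrine begins.

Either change alone may leave a resting glow. You may worry about losing the response, but elicited bypass can survive both a stronger first start and removal of the gene's downstream coding sequence.

This advice rests on one leader, so order frameshift-only, context-only and spacer-only versions too, with in-frame positive controls. Compare mock and flg22 treatments by immunoblot as well as microscopy, and confirm that mRNA does not rise. If leak remains, adjust the spacer three bases at a time.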